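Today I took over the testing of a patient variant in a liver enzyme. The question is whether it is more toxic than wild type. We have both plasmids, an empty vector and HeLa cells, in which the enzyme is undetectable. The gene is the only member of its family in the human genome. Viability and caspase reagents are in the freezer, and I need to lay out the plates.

Matching expression between the constructs matters most, so I will blot parallel wells. A host lacking the protein can still mislead when it expresses a redundant paralog, because added wild type may become toxic and obscure the variant's effect. This gene has no paralog, so there is nothing to knock down. I will transfect vector, wild type and variant as usual, divide viability and caspase readings by the vector values, and compare across independent experiments. More death with the variant at equal expression will mean that it is more toxic here.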